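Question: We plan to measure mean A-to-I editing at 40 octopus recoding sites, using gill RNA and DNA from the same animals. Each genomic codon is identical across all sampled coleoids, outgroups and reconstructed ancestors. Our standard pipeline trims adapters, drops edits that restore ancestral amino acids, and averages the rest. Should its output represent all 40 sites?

Model answer: Heterozygosity could mimic editing, but the matched DNA will expose it.

Filtering on history can discard the very cases of interest. In adaptation studies, it dismisses restorative edits although they show merely that G was once tolerated. Those studies should instead bound the sites that would prefer G and test for the implied substitutions, checking species sampling and ancestral editing rules because labs' results are mixed.

To distort this mean, however, the filter must remove something. Every ancestor here has the present codon, and recoding by definition changes its amino acid, so none of these edits is restorative. All 40 will pass the filter, and the pipeline can run unchanged.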